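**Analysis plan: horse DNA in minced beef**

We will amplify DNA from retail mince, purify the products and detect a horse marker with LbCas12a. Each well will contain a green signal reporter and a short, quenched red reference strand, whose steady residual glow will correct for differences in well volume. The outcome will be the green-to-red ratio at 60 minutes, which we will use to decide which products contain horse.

**Reference design.** The reference will be locked nucleic acid (LNA) throughout, which fully protects short strands from activated LbCas12a. Complete 2′-O-methyl or phosphorothioate substitution still permits cutting, which would raise red fluorescence and depress the ratio in positive wells. Partial LNA merely slows or steers cleavage.

**Qualification.** As findings vary among laboratories, we will follow the reference and a plain DNA counterpart for two hours in our buffer, with and without horse target.

**Decision.** Ratios will be calculated once target is shown to brighten the DNA while leaving the reference at its no-target baseline.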